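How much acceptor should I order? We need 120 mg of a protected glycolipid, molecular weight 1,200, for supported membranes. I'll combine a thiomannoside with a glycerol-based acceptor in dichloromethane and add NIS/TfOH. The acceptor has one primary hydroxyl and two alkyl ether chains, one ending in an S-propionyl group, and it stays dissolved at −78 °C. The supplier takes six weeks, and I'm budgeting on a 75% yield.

Most people would fear that a lipid will precipitate in the cold, but yours stays in solution.

My concern is that your yield is borrowed from simpler substrates. Such figures assume that the reagent has only one place to react, and they can collapse when the other partner brings a second site of similar character.

NIS/TfOH is there to attack the donor's sulfur, but it will also meet the sulfur on your lipid chain. Your estimate may be far too high, leaving you with no acceptor and another six weeks to wait.

Sugar acceptors with S-acetyl linkers can give next to nothing when premixed, probably because the promoter attacks the thioester, yet give about 70% if the donor is activated beforehand. Your S-propionyl lipid is at risk, though not certain to fail. Ordering extra would be a poor substitute for changing the order of addition.

Treat the donor by itself at −78 °C with 3 equivalents of AgOTf and 1.0 of p-TolSCl. When TLC shows it consumed, add 0.9 equivalent of lipid and warm to −20 °C over an hour.

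For this untested pair, budget on 50%. Your target is 0.10 mmol, so order 0.20 mmol of acceptor plus enough for a small pilot. Check the pilot product's mass and thioester, then recalculate from its isolated yield before using the main batch.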